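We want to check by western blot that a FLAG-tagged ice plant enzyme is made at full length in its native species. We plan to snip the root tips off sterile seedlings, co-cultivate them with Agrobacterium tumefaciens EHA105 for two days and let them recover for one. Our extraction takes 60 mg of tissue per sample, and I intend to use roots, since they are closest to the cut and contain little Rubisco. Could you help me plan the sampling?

Extract your protein from the cotyledons. In young ice plant seedlings, EHA105 gives transient expression mainly in that organ, occasionally in the hypocotyl, and at no level that GUS staining detects in roots. Cutting the root tip increases the share of seedlings that express, but the cut does not determine where they do so. A root extract could give a blank lane with a perfectly good construct, and whole seedlings would probably dilute the band.

1. Induce the bacteria in acidic AB-MES medium with 200 µM acetosyringone.
2. Remove the root tips and infect when the seedlings are three days old. Five days is nearly as good, but week-old seedlings respond poorly.
3. Infect a parallel batch with an intron-containing GUS construct, ideally in the same strain and under the same promoter. Bacteria cannot splice the intron, so blue tissue reflects expression by the plant.
4. Weigh spare cotyledon pairs and calculate seedlings per sample as n = target mass / mass per pair. If a pair weighed 1.5 mg, your 60 mg would need 40 seedlings. Expect roughly three quarters to supply expressing cotyledons, although the fraction of expressing cells may be far smaller.
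5. After co-cultivation and one day of recovery, cut off the cotyledons, blot them and freeze them at once. Leave hypocotyls and roots out.
6. Stain the parallel seedlings whole, record which organs turn blue, and use those counts to plan later pools.
7. Run the blot with untransformed cotyledons, a known FLAG-tagged protein and a plant loading control. If both positive controls work but your band is missing, inspect the stained batch before redesigning the construct.

The evidence for this distribution is limited and comes from staining, so let your own stained seedlings confirm it. Map the expression again if you change the strain or delivery method.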